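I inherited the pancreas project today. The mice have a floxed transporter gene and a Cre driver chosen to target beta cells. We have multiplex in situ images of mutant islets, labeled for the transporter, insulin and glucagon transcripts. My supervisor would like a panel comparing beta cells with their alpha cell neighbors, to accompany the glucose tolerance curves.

That comparison assumes the alpha cells are untouched, and I don't know that. Any cell that once expressed Cre may carry the deletion for life. In the accumbens shell, GENSAT Drd1-Cre can remove a floxed gene's mRNA from most D2 neurons along with the intended D1 neurons. That evidence is narrow, its mechanism is unsettled, and it predicts nothing about islets, but it tells me what to check.

So my first request is Cre-negative littermate pancreas. My second is germline-null pancreas, if those animals survive, since even a deletion-directed probe can leave something like a fifth of null cells looking positive. I'll see whether ours reaches into retained exons and look for truncated message by RT-PCR across the deletion.

Then I'll stain everything together, choose brightness and spot cutoffs from the two references, and count coded slides. Alpha and beta cells each get their own retention estimate from the positive fractions: (mutant − null) / (Cre-negative − null). I need beta near zero and alpha near one. If alpha drops too, I can't pin the glucose phenotype on beta cells alone.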